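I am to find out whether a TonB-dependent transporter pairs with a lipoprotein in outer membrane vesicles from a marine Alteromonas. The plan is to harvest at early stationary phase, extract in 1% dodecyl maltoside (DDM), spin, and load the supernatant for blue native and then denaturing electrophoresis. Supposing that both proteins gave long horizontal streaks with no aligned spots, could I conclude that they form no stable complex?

That inference treats a clear solution as a clean one. Yet a spin only removes what remains insoluble. Any abundant material that the extraction has dissolved goes on into the separation, where it may spread out even a perfectly uniform species. A failure to resolve something then looks like its absence.

Here the abundant material would be membrane lipid. Vesicle extracts from one Bacteroidetes species can smear enough to hide plentiful complexes, possibly for that reason. For Alteromonas this is only a suspicion, but I could end up denying a real partnership. If unrelated proteins streaked too, I would have learned very little about my pair.

Before interpreting a negative, I need to see whether washing the extract brings out spots. I'll reserve an untreated portion and dilute the rest tenfold in cold native sample buffer with 0.5% DDM. Then I'll return it to its starting volume on a 100 kDa regenerated cellulose filter, since a tighter one would accumulate the roughly 70 kDa detergent micelles. Half will get another wash in 0.1% DDM.

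After remeasuring protein and adding dye, I'll run equal loads of all three samples and check the filtrates for free lipoprotein. If smearing is hiding the pair, washing should bring them into vertical register. I'll judge the partnership from the least-washed sample that resolves well.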